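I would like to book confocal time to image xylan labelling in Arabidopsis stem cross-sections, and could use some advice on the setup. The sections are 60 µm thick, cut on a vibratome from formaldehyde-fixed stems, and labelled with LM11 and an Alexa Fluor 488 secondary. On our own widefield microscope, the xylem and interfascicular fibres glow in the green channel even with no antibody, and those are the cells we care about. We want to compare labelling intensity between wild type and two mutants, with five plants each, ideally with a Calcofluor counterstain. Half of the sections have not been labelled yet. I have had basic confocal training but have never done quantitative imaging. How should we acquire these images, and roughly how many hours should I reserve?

Switch the unlabelled sections to an Alexa Fluor 647 secondary that recognises rat IgM, and reserve about ten hours: two for a pilot with facility staff, then two four-hour sessions. The glow is almost certainly lignin, which is much dimmer in far-red.

Label all genotypes together, aiming for three sections and one no-primary control per plant, since the mutants may differ in lignin too. Those 60 sections will take six to eight minutes each.

Scan sequentially, using 633 or 640 nm excitation with 650 to 720 nm detection for LM11, and 405 nm with 420 to 470 nm for Calcofluor. Use Calcofluor only for anatomy, because lignin also appears there. Start with a 20× objective, one Airy unit, 1024 × 1024 pixels and at least 12 bits. Set the brightest sample comfortably below saturation, lock the settings, and mix genotypes within sessions. Take short stacks from the cut surface, since antibodies penetrate poorly.

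Measure xylem and fibres separately over the same depth, subtract each plant's control, and average per plant, giving five replicates per genotype.

Keep the 488 sections for practice and supporting images. If you need numbers from them, use spectral unmixing with unstained and dye-only references, allow a few extra hours, and analyse them separately.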